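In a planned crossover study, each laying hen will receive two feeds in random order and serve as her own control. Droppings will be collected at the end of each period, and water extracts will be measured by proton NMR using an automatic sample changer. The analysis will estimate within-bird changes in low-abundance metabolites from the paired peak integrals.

Every extract will pass through a 3 kDa filter, prewashed ten times, at 14,000 × g for 30 minutes at 4 °C. Without this step, integrals include a broad background, thought to come from macromolecules. It changes from sample to sample, so pairing within hens cannot be trusted to cancel it. Baseline subtraction will serve only as a contingency, verified against filtered portions. Because flat spectra do not guarantee true concentrations and membranes may trap metabolites, any absolute values will require spike recovery. Paired differences will be calculated from filtrates in both periods.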